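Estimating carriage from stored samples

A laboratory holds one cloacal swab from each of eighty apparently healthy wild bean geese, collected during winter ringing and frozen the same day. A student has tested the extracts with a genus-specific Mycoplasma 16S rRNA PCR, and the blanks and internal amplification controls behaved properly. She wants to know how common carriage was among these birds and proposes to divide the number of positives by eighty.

Before treating a positive fraction as a measure of carriage, ask whether the swabs reached the place where the organism lives. In geese, the calculation misleads when it rests on throat swabs. Goose mycoplasmas favour the cloaca and reproductive tract, even in healthy wild birds, so sampling the throat can miss something like nine in ten detectable carriers. That figure rests on little evidence, and it can be checked by swabbing both sites in the same birds.

The student's swabs came from the cloaca, so this difficulty does not arise. Her controls also give no reason to suspect contamination or faecal inhibition. She should calculate the proportion just as she proposed:

Detected carriage = positive birds ÷ 80.

She should attach a 95% binomial confidence interval and name the host species, swab site and season. A high value would be no reason to doubt the assay, since a majority of healthy wild geese may test positive at this site. The result describes the presence of Mycoplasma DNA and does not establish disease or transmission.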